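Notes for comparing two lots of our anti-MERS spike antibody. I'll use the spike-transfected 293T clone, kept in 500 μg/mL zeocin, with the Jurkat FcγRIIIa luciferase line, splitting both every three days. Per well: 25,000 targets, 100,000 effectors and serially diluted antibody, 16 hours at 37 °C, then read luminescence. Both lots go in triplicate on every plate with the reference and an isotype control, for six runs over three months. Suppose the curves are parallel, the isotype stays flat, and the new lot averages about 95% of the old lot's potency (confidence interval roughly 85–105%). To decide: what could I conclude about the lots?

The lots would be comparable in FcγRIIIa reporter potency, with no detectable difference between them. The best estimate is that the new lot is 5% less potent, and the data are compatible with anything from about 15% lower to 5% higher. That interval lies wholly inside an equivalence range such as 80–125%, so the new lot would pass if that is our preset criterion.

Parallel curves mean that one lot behaves like a dilution of the other, so a single potency ratio is a valid summary. The flat isotype supports a response that depends on spike recognition.

Three months of passaging could shift spike expression or Jurkat responsiveness, and with them the raw signal and EC50. However, both lots meet the same cells on every plate, so that drift largely cancels in the ratio, and the remaining variation between runs is reflected in the interval.

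Record the relative potency as 95% (about 85–105%, six runs), and treat the lots as interchangeable for this activity.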